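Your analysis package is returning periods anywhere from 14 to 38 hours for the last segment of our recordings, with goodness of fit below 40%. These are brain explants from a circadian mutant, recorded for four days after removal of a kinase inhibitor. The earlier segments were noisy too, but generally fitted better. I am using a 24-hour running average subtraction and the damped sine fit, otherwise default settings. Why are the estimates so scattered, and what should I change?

Most likely the last segment has no stable rhythm, so the fit is following noise. A damped sine assumes one constant period, which weak mutant rhythms often lack. The short window makes this worse: a 24-hour running average loses or distorts 12 hours at each end, leaving about three usable cycles, and the washout transient contaminates the first.

I would reanalyse as follows:

- Check the raw counts first. A signal near background points to failing tissue or missing luciferin.
- Exclude the first 12 to 24 hours after washout, and detrend with a low-order polynomial, since running average subtraction can make noise look circadian.
- Test for rhythmicity before fitting, using a Lomb-Scargle periodogram or autocorrelation. Be wary of marginal peaks, as slow drift inflates significance.
- Shift the fitting window by 12 hours. If the period moves by several hours, do not report it.
- Trim earlier segments to the same length so the comparison is fair.

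Avoid narrowing the permitted period range, which only hides the scatter. Report the proportion of rhythmic explants, with periods for those alone, and use peak-to-peak intervals or wavelets for clear but irregular cycles.

If these are Bmal1-null SCN explants treated with H-89, they often stay arrhythmic until a second washout. Move them and their controls into fresh medium again and record for another week before calling the effect lasting. Whether other mutants or kinase inhibitors behave this way is unknown.

Next time, record seven to ten days after three thorough rinses, alongside vehicle-treated mutants. If those also deteriorate, suspect culture age or handling. If only treated explants do, suspect carryover or lasting drug effects.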